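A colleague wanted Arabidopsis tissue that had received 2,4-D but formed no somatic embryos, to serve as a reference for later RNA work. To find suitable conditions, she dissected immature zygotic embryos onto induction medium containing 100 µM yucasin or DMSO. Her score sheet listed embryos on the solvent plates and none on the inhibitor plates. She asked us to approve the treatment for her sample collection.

Our review was that her reference tissue might simply be dead. Yucasin can kill every embryo placed on it straight after dissection, and her sheet recorded nothing about survival. Productive solvent plates could not settle that, so the zero was inconclusive.

We recommended repeating with one day on inhibitor-free induction medium, then transferring both groups to their treatments. She should confirm that treated explants keep growing before collecting any RNA. Because evidence for this lethality is limited, a directly exposed plate alongside would show whether it occurs in her hands.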